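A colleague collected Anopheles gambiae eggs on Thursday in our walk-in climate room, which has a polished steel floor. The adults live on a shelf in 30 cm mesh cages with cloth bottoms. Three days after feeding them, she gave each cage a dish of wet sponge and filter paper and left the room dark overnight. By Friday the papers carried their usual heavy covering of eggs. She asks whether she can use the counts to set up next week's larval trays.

Yes, she can use the counts as they stand and collect the same way next time.

Darkness becomes a concern when females fly freely in a large cage with a reflective floor. They then often lay on the metal, probably because it resembles water and the dish is a tiny, unlit target. Dish counts consequently fall short of production. In that arrangement, one would place the dish near the resting shelter and direct a dim lamp at it throughout the night.

Her mosquitoes, however, are confined to 30 cm cages with cloth bottoms. The steel belongs to the room, and no female can reach it. Each is always a short flight from the wet paper, and the cages are already yielding well. A lamp would have nothing to correct.

She should keep the papers moist, divide the eggs among trays at the normal density and retain the present light cycle. Her routine hatch check, on about 200 eggs after three days, will show how many larvae to expect from the batch.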